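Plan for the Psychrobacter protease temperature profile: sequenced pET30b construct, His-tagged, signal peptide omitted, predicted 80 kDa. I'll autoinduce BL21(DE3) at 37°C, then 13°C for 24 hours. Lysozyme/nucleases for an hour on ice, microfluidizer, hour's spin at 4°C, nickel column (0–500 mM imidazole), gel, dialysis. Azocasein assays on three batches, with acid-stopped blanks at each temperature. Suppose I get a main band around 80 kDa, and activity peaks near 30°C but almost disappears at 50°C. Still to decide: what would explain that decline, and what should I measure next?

An optimum near 30°C is reasonable for an enzyme from a cold-adapted organism. Warming speeds catalysis until loss of active enzyme outweighs that gain, so the position of the peak depends partly on assay duration. Azocasein remains a good substrate at 50°C, and your blanks cover background dye release.

You could be assaying a clipped product or a host enzyme, but a sequenced construct giving a nickel-purified main band at the predicted size makes either unlikely to dominate. BL21(DE3) is also deficient in Lon and OmpT, and your cold processing limits degradation. A small terminal trim could escape the gel, but nothing here suggests one large enough to account for the profile.

The more relevant complication is self-digestion during the assay. A protease that loosens on warming becomes a substrate for its still-active neighbours, so unfolding and autolysis can reinforce each other. Excess azocasein should compete against self-digestion, making it more likely to follow unfolding than to be the main cause, although the activity curve cannot separate them.

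The likeliest explanation is therefore thermal unfolding of a heat-labile protease, or at least of its active site. Next, preincubate it without substrate at 20, 30, 40 and 50°C for about 5 to 60 minutes, cool it, and measure residual activity at 20–25°C against an aliquot kept on ice. Keep pH at temperature and any calcium concentration constant. Recovery would indicate a reversible change, while progressive loss would give you inactivation half-lives. Run acid-quenched portions on a gel to see whether the 80 kDa band survives. Then measure melting by circular dichroism or scanning fluorimetry, ideally with an inactive catalytic mutant. A transition between roughly 30 and 50°C would support unfolding, whereas a much higher one would point to local active-site disruption or, if the active enzyme's band disappears, autolysis.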